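Twenty minutes of capsaicin will silence the sensory nerves around a rat's gut vessels. If a dilator then fails, you credit nerves. But capsaicin releases a peptide that also suppresses nitric oxide production in the vessel lining, and the standard test of that lining stays normal because other signals compensate. So a tool can disturb two contributors to a measurement while your control reassures you.

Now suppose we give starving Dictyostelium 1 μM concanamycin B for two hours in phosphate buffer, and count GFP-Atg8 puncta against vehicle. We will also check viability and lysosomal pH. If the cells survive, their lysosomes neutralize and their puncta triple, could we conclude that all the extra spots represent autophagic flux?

Once more we are naming a difference after a drug's intended target, though anything else it disturbs enters that difference too. Concanamycin is our capsaicin, and viability and pH are our comforting controls. Neither identifies a spot. The reporter can label aggregates and other membranes, and long treatment probably affects these. Any increase would exaggerate flux, so for now we have only drug-induced puncta.

To claim more, put the same reporter in an atg1 knockout and run both strains, with drug and vehicle, every thirty minutes up to two hours. Watch viability, because the mutant starves badly. Reproducible wild-type accumulation, with lysosomes impaired, opens your window. The knockout's first drug response closes it. Repeat the experiment inside that window, even if the lysosomes aren't yet fully inhibited.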